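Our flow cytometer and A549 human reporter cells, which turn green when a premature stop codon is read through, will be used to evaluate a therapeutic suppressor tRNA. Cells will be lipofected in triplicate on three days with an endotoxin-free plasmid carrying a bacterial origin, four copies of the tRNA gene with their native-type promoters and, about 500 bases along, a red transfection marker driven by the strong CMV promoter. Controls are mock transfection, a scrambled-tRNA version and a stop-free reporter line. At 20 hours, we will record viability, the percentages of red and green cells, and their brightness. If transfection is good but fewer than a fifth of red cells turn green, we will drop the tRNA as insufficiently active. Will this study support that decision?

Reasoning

Green cells could appear without suppression, through spontaneous readthrough, autofluorescence of damaged cells or red light spilling into the green channel. The scrambled version shares all three, so they should be recognizable. Poor delivery and toxicity are also covered by the red gate and viability measurements. The harder question is whether a red cell could stay dark despite carrying the gene for a good tRNA.

Red fluorescence shows that RNA polymerase II is transcribing the marker. The tRNA is made by polymerase III, whose factors must assemble on promoter elements within each gene. Only about 500 bases away, heavy CMV-driven transcription can alter supercoiling and protein occupancy, and polymerases that escape termination can continue around the plasmid into the tRNA genes. All four copies share that neighborhood. The marker could therefore reduce production of the very molecule it is supposed to track, although the extent depends on the layout.

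Timing pushes in the same direction. Red protein accumulates quickly from many strong templates. Green requires the tRNA to be transcribed, processed, modified and charged, then to compete with release factors until enough reporter has accumulated and matured. Since delivery itself takes hours, many red cells could still fall below the green threshold at 20 hours.

None of the controls would expose either shortfall. The scrambled construct should be dark regardless, and the stop-free line has been accumulating green protein without needing a suppressor. Repeating the experiment on three days would simply reproduce the bias. A result below one fifth could thus mean either a weak tRNA or too little mature tRNA.

As designed, the study would not justify dropping the candidate. That ambiguity is fairly certain, while interference itself is a plausible risk of unknown size. Before applying the cutoff, test the tRNA plasmid without the CMV cassette, supplying a small amount of red marker on a separate plasmid, and add a reading at 48 hours.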